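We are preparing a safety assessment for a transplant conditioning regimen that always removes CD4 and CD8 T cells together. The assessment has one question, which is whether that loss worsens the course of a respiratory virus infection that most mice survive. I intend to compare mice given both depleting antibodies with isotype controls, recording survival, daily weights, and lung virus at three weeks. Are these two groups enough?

Your regimen always removes both subsets, so their net loss is exactly what you need to measure. Single depletions matter when a null combined result would be used to dismiss T cells, since losing one subset can be worse than losing both, although evidence for that is mixed. You are drawing no such conclusion, so go ahead with two groups. Size them for the smallest harm that matters, confirm depletion in lung, and compare survival by log-rank test. Report the confidence interval, and check weight recovery and survivors' viral loads before calling the loss harmless.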